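Dear student,

A hasty reader would predict that a detergent gel strips all the DNA from glutaraldehyde-fixed p53 protein, since that fixative barely reacts with paired DNA. Yet short labelled DNA travels with the protein on a cold gel. Nobody knows whether it is bonded or trapped.

Similarly, alkali separates DNA strands, which seems fatal for sequencing preparations that need them paired. Yet certain alkaline extracts of tuberculosis cultures sequence well after clean-up, for reasons still unclear. Both times, sound chemistry overstates the loss, because detection needs only a usable remainder. Now to your project.

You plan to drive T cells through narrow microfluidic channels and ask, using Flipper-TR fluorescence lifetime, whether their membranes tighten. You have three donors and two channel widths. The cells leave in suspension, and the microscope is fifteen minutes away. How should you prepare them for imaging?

You may already have discarded fixation on chemical grounds, since paraformaldehyde leaves most lipids mobile. But lipid packing, like that DNA, might persist without being directly fastened. Carrying living cells down the corridor gives them time to recover, and you could conclude that squeezing does nothing.

Flipper-TR differences can survive in cancer cells stained alive and fixed while perturbed. For T cells this is a suspicion to test. Stain with 1 µM probe for 40 minutes at 37 °C before the run. Fix untreated, freshly emerged and ten-minute recovered aliquots in 4% paraformaldehyde for 15 minutes, then rinse twice. Identically fix cells in full- and half-strength PBS, catching the latter while swollen. They should read higher. If they don't, fix sooner or find a way to image live at the outlet.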